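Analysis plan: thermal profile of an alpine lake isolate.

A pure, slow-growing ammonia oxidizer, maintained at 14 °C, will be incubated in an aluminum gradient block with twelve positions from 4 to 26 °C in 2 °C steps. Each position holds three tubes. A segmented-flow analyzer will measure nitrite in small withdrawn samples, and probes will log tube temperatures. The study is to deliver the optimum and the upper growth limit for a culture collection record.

Primary endpoint. The optimum will be the temperature with the highest rate that remains stable over three or more consecutive passages. A single loading of the block is insufficient, however fine its gradient. Cold-adapted cells can briefly excel at temperatures where they later decline, which could inflate the optimum by a few degrees and the upper limit by more. A second loading is also insufficient, because rates may go on falling afterward.

Setup. All tubes will receive 1 mM ammonium and a 20% inoculum from one active culture at 600–700 µM nitrite. We will measure day-zero nitrite, then sample warm positions twice weekly and cold positions every two to four weeks. Uninoculated tubes will be held at matching temperatures, and weighing will track evaporation.

Rates. For each tube, we will regress ln(nitrite) on time within the exponential segment and record final nitrite. Progressively earlier and lower plateaus toward the hot end will count as inhibition, regardless of initial speed.

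Passages. The initially fastest position, its neighbors and the 14 °C control will complete at least three passages, each transferred at 650 µM nitrite with a 20% inoculum. Parent tubes will be retained for final nitrite. Any position proposed as the upper limit must pass the same test.

Decision rule. Rates will be plotted against passage number. Positions whose rate or final nitrite continues to fall relative to the control will be rejected, and ambiguous ones will receive further passages. No temperature model will be fitted to drifting rates. Transient activity will be tabulated separately, and the optimum may coincide with the warmest stable position.

Schedule and limits. The block will be reserved for at least a year to accommodate the cold tubes. Claims of growth at either extreme will require cell counts. Evidence for delayed decline is narrow, so no fixed correction will be applied. If our rates stay level, we will retain the first loading's optimum.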